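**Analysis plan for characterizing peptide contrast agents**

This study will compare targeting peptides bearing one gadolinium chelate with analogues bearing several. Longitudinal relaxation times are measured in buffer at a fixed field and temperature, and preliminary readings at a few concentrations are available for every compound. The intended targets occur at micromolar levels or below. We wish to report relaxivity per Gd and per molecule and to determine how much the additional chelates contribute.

The conventional first step would be to fit one line to 1/T1 against concentration for each compound. That assumes constant relaxivity, which fails if a conjugate self-associates and tumbles more slowly at higher concentrations. The change can be around twofold across two decades, yet a narrow series may appear linear while its strongest samples inflate the slope. We will therefore establish constancy before quoting a single value.

1. Stocks will be assayed for Gd and diluted to approximately 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, within solubility limits.
2. Blanks and the most dilute samples will be replicated. At the bottom of the range, 1% uncertainty in the rates gives about 5% in relaxivity, and blank bias introduces an artificial 1/c dependence.
3. The primary outcome will be r1(c) = [1/T1(c) − 1/T1(buffer)]/c for each individual sample, with times in seconds and concentrations in mM Gd. It will be displayed with error bars on a logarithmic concentration axis.
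4. Compounds with constant values will receive the ordinary linear fit. For those with rising values, we will present the curve and state the concentration beside every number. The dilute plateau will represent unassociated probe. Where none appears, the lowest reliable value will be designated a probable upper bound.
5. Values will be multiplied by the number of Gd ions per molecule and compared as close as possible to expected tissue concentrations.
6. A monomer that equals or exceeds its multimer per Gd will be examined at high concentration across field strengths, if equipment permits. Even a weak hump near 40 MHz would support slowly tumbling assemblies.

Association has been inferred from relaxation behavior in few compounds, without direct sizing, so every probe will be tested, including the multimers. Conclusions will not extend to target-bound relaxivity or tissue contrast.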